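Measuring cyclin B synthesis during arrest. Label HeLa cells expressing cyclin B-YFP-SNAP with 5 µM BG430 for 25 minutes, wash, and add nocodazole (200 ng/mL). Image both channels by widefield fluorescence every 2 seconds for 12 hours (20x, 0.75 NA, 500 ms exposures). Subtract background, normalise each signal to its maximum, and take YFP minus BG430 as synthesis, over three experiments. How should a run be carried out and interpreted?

The obvious reading is that BG430 follows the protein present at labelling, while YFP follows old and new protein together, so a widening gap represents synthesis.

That requires bleaching to be negligible or corrected. This schedule delivers 21,600 exposures, or three hours of illumination per channel. Even a loss of 0.01% per exposure would remove nearly 90% of a signal. The two fluorophores will bleach at different rates, and normalising to the maximum does not correct this. Faster BG430 bleaching would mimic synthesis, while faster YFP bleaching would conceal it. So much blue light is also likely to damage the arrested cells, and three experiments would simply repeat the bias.

Instead, image about every 5 minutes with the lowest workable exposure, cutting the dose at least 150-fold. Measure each channel's bleaching in labelled cells with synthesis and degradation blocked, and correct before subtracting. Include cycloheximide-treated cells, in which the gap should largely disappear.

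At 2-second intervals, the gap cannot be interpreted as synthesis. Only a cycloheximide-sensitive gap under the gentler schedule supports that reading.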